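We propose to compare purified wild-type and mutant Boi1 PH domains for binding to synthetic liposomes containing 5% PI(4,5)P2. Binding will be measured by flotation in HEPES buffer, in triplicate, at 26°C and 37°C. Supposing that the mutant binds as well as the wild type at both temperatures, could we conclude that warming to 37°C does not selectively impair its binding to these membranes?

Aggregates can masquerade as bound protein in a pelleting assay, but the authors use flotation, which leaves free aggregates behind.

The proposal reads good performance under heat as an absence of damage. That inference is unsafe where heating also brings in help that hides the damage. Full-length boi1 mutants, for instance, can fail at 35°C but grow at 37°C, possibly because the hotter cells accumulate PI(4,5)P2, and so they have to be screened at 35°C.

Help of that kind requires a cell, or at least its enzymes. These tubes contain no lipid kinase or other responding machinery, and the PI(4,5)P2 content is fixed when the liposomes are made. Equal binding would therefore support the conclusion as worded, for these membranes and concentrations. I recommend running the two temperatures as proposed.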